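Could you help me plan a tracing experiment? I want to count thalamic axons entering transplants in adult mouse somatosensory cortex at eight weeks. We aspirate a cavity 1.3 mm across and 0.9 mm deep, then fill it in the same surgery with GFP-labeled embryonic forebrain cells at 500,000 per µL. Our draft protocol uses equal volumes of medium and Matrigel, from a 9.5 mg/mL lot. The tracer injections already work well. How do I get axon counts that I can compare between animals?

Change the carrier first, to 1 part Matrigel and 4 parts medium. Axons need tissue contact to enter a graft, so variable gaps at the border would confound your counts.

Equal volumes look safe because firm gels usually call for 3-4 mg/mL protein. However, cells this dense in a small cavity can be retained by a weaker gel, which for your lot would be 1.9 mg/mL. Extra Matrigel buys no security. Even 1:2 and 1:3 tend to produce grafts of uneven size that meet the host poorly. The evidence is thin and differs between labs, so confirm the choice before tracing.

1. Record the lot and its protein concentration. On ice, combine 10 µL Matrigel with 40 µL medium, and resuspend the pellet in enough of this to reach your density. The recipe includes 20 ng/mL VEGF and methylprednisolone, although their separate contributions are unknown.
2. Rinse the cavity until bleeding ends, typically after 5-20 minutes.
3. Deliver π × radius² × depth, which for you is π × 0.65² × 0.9, or about 1.2 µL. Have roughly 0.5 µL more ready, because the surrounding tissue absorbs fluid.
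4. Wait 10-30 minutes for setting, then seal with a coverslip. If it is still runny at ten minutes, keep waiting.
5. Run this procedure in pilot animals at 1:3, 1:4 and 1:5. After two weeks, score graft area, its spread between mice, border gaps and evenness of cell distribution.
6. Assess vessel density separately against the opposite hemisphere. Expect 1:5 to give smaller grafts, possibly with more vessels. If grafts set but leave gaps, try more dilute before richer.

Then graft your tracing cohort with the chosen ratio and the same lot. Report axon counts relative to the graft area sampled, alongside the fraction of the border that touches host tissue.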